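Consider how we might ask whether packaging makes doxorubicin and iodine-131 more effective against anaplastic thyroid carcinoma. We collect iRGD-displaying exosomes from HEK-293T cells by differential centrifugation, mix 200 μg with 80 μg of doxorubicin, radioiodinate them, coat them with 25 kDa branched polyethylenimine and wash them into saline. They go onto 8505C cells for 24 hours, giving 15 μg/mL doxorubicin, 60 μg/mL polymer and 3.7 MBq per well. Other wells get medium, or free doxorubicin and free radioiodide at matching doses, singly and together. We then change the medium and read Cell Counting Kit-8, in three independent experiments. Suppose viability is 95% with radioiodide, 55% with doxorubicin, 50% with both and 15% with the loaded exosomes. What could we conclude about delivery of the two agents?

Let's list what separates the 50% wells from the 15% wells. Doxorubicin and radioactivity match, but the second set also gets exosomes and 60 μg/mL of branched polyethylenimine, and no control contains either.

To explain the gap, we need something that removes 70% of the remaining signal, since 15/50 is 0.3. Could the exosomes do that? HEK-293T vesicles are generally well tolerated, so it is unlikely. The polymer is another matter. At 25 kDa, branched polyethylenimine damages plasma membranes and mitochondria, commonly halving viability at roughly 10–30 μg/mL over a day. Binding to vesicles may mask some charge, but we can't expect that to neutralise this much. Nor does washing help, because 60 μg/mL is what reaches the cells.

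So we can conclude that the whole formulation is more toxic, but nothing about improved delivery of either agent. The polymer could explain the entire difference and is the likeliest main cause. We need empty coated exosomes at the same polymer dose, alone and with the free agents, plus uncoated loaded exosomes. Then we should reduce or drop the coating and measure cell-associated doxorubicin and iodine-131 directly.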